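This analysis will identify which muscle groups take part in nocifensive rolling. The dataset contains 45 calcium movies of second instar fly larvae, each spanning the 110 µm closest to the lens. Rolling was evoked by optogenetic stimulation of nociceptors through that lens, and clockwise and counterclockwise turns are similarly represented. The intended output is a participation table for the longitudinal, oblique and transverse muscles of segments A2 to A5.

A pooled table could wrongly list muscles as unused when they work during a phase that we rarely filmed. Larvae roll toward the side where nociceptors are stimulated, so we expect around four fifths of these movies to show the near muscles contracting into the bend. Having both turning directions does not correct this imbalance.

We will first label every movie as contracting or relaxing, independently of direction, and report those totals before exclusions. The totals will also test the expected proportion, which has only narrow support.

Each phase will then receive its own table. Activity will require both brightening and shortening, and onset times will come solely from contracting views. Any muscle that fails the criterion will be entered as "undetected in the visible phase." This matters especially for transverse muscles, which may brighten near the stretched side in relaxing views.

If relaxing views are too scarce, we will add recordings triggered through the downstream Goro command neurons, which can expose both phases. Until then, our conclusions will cover entry into the bend only.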